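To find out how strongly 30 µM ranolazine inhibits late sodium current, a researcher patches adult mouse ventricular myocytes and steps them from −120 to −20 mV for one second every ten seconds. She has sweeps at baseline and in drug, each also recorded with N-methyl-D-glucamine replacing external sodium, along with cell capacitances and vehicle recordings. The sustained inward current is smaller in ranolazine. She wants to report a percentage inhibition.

These traces arise when the amplifier holds the membrane at a fixed voltage while a small fraction of sodium channels continues to open. Subtracting the sodium-free sweep isolates the sodium-dependent current.

Ranolazine can mislead when the readout is mouse action potential duration. That duration reflects many currents, and 30 µM ranolazine prolongs it despite blocking late sodium current, presumably through other targets. Here the voltage is controlled and each condition has its own sodium-free record, so effects on potassium currents subtract out. The usual calculation applies.

For each condition, subtract the matching sodium-free sweep, integrate from 350 to 800 ms, and divide by capacitance. Call the magnitude of this normalized charge Q. The percentage inhibition for each cell is 100 × (baseline Q − drug Q)/baseline Q. Compare it with the change over the same interval in vehicle to allow for rundown, and state the numbers of cells and animals. A reduction beyond that seen in vehicle can be reported as inhibition of late sodium current.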